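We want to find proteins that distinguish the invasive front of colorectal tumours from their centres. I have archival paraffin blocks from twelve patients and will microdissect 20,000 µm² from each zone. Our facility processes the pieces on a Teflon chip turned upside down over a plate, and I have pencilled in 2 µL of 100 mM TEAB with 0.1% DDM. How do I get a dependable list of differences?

Each intensity in your table will come from peptides recovered from one hanging droplet, so poor recovery leaves fewer proteins to compare. Change the recipe first by omitting DDM. Teflon probably leaves little adsorption to prevent, and identifications tend to fall as detergent is added, even at low doses.

Cover each piece with 13 µL of plain 25 mM TEAB and invert over a prechilled plate. Heat on a 90 °C block, lid off, for 40 minutes, then cool for five. Add 2.5 µL of trypsin/Lys-C (10 ng/µL) and digest hanging for one hour at 37 °C. Add 1 µL of 10% formic acid, spin into conditioned C18 tips (800 × g, one minute), and search without fixed cysteine alkylation.

Results differ between laboratories, so first compare zero and 0.02% DDM on five matched spare regions each, searched separately alongside blanks.

Then prepare both zones identically, test normalised log intensities paired by patient, and control the false discovery rate.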